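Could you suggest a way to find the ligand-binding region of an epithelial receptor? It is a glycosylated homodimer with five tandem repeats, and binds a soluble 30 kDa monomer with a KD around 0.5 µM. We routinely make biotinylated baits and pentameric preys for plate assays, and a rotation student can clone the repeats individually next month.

Cloning them individually is sensible, but it takes each repeat out of a two-chain structure. Whenever you subdivide an assembly, you risk losing something your detection method relied on, even though the contact surface survives. Your routine plates could thus reject the right repeat, leaving the student to spend the rotation on unnecessary fusions.

An excised domain can look dead as both bait and pentamer, and yet match the whole ectodomain's affinity when tethered for surface plasmon resonance (SPR). Loss of pairing may be responsible, though that remains conjecture.

Book SPR for all five repeats, regardless of any plate results. Use a streptavidin chip with about 150 response units of biotinylated tag as reference, and equimolar amounts of each repeat and the full ectodomain. Gel-filter the ligand immediately beforehand, since aggregates exaggerate affinity, and titrate from 0.05 to 5 µM. You are looking for specific, saturable binding with a KD like the ectodomain's. If none appears, even at higher capture density, check folding and oligomeric state. Some repeats do bind only with a neighbour, so that is the time to clone adjacent pairs and forced dimers.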